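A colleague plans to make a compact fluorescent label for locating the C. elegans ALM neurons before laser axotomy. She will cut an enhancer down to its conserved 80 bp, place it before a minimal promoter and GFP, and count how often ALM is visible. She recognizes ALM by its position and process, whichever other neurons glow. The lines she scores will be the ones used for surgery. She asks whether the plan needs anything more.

The plan is sound as it stands. Extra constructs are called for when someone uses a trimmed fragment to decide which sequences an enhancer requires. The worm twk-16 element illustrates the risk, since its core marks DVA weakly, amid many other neurons, while swapping out its flanks at unchanged length shuts expression off. A claim that flanks are unnecessary therefore needs substitution as well as deletion.

Here, the fragment only has to make ALM visible. She can identify the cell regardless of additional labeling, and she will operate on animals carrying exactly the construct she assessed. Flank substitutions would not alter her choice.

She can follow the routine procedure:

1. Clone the 80 bp fragment and sequence across the insert and both junctions, so that the tested arrangement is on record.
2. Inject it with a transformation marker and establish several independent lines.
3. Examine marker-positive animals at the age planned for surgery, using the surgical microscope.
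4. For each line, count how often the ALM cell body and axon are clear enough to aim at. Check that the signal is also adequate at the age when regrowth will be imaged.
5. Choose a line that labels ALM reliably, and freeze a stock. If none does, return to a longer fragment and score it the same way.
6. Preserve the promoter, spacing, junctions and orientation. A core can be sensitive to its arrangement, as the twk-16 core loses DVA expression when flipped, so any recloned version would need its own test.

Her methods section should describe the fragment as sufficient to label ALM in this vector. I recommend that she build the trimmed reporter and proceed to axotomy with a dependable line.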